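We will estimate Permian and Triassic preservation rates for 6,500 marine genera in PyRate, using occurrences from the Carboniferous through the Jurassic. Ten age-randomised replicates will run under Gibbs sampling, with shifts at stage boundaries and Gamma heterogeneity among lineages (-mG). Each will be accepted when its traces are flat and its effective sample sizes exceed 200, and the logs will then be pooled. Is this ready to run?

Edge effects are the obvious worry, but your occurrences extend well beyond both ends of the interval. My concern is that each run certifies itself. Checks made within one calculation inherit its starting conditions, so they can pass even when another calculation would give a different answer. MRI estimates of nerve fibre radius show the pattern, since two formulas can each be repeatable and still disagree systematically. Here, ten chains could pass separately while sitting in different places. Pooling would disguise their disagreement as dating uncertainty, and the error has no established direction or size to correct for.

The protocol needs changing, because on large datasets Gibbs sampling with -mG can produce just this false convergence, probably through poor mixing. Without -mG, its estimates are almost identical to those of Metropolis-Hastings.

1. Remove -mG, and state that the model ignores preservation differences among lineages.
2. Begin with 10 million iterations and 10% burn-in, keeping your effective sample size threshold.
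3. Run both samplers on a manageable subset, where their rates and times should follow the one-to-one line.
4. Overlay the replicates' preservation rates before pooling. If they differ greatly, run independent chains on identical ages to distinguish nonconvergence from dating uncertainty.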